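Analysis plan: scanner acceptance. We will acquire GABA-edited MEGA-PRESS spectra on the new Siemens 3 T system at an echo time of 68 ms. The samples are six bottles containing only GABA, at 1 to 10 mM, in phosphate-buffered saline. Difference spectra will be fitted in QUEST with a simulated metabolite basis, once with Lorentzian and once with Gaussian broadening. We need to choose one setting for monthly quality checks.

In living brain, macromolecules supply about half the edited 3.0 ppm peak, and a separate feature lies at 3.2 ppm. A metabolite-only fit can stretch GABA over both, so a clean residual can conceal an inflated estimate. These bottles contain only GABA and buffer, leaving neither signal to be absorbed.

We will therefore assess the fits in the ordinary way. Using the same fitting range and number of free parameters, we will select the lineshape with the smaller, less structured residual and confirm that water-referenced amplitude is proportional to prepared concentration.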